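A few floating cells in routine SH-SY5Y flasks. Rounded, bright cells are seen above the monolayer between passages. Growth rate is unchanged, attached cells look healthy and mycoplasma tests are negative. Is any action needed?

No action is needed. SH-SY5Y cultures normally contain both adherent and floating cells, and dividing cells also round up and look bright. With unchanged growth, a healthy monolayer and negative mycoplasma tests, feed and passage as usual. The floaters can be discarded or spun down and returned, provided the practice is consistent. Look again only if they increase markedly or turn dark and granular, or if growth slows.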